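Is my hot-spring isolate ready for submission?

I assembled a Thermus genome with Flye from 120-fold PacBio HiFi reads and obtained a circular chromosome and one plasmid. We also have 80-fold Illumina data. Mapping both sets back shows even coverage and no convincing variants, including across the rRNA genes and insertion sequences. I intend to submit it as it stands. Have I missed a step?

You can submit it as planned. An extra stage is worthwhile for assemblies made with R9.4.1 nanopore and Illumina reads, where errors can linger in repeats beyond the reach of short reads. There you would run medaka and then NextPolish, accepting a temporary loss of accuracy. Your long reads are HiFi, however, so they already supply accurate sequence within those repeats, and your mapping supports the consensus. Medaka models nanopore errors and has no role with these data. Complete your normal completeness and contamination checks, then upload the assembly.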